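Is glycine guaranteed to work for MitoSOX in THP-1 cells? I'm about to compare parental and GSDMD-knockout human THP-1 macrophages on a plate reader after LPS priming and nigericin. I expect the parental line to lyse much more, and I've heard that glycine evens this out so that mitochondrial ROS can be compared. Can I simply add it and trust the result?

No. It works in Burkholderia cenocepacia-infected mouse macrophages, but is unproven for human cells or nigericin.

Test both lines, stimulated and unstimulated, with and without 5 mM glycine, present from an hour before nigericin onward. Measure LDH release, cell counts and MitoSOX. If lysis is negligible, omit glycine. If LDH remains unequal, first try less nigericin or an earlier reading. If counts remain unequal or unstimulated fluorescence shifts, confirm by per-cell imaging. If glycine matches LDH and counts without moving that baseline, use it and report both conditions.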